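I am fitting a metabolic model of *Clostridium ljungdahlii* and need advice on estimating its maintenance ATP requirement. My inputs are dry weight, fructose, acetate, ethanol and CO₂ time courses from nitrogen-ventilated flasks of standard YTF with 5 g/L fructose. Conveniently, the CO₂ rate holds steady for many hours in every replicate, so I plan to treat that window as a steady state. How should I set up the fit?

That window probably marks iron limitation. Plain YTF runs out of iron before fructose, and this strain then ferments steadily while building little biomass. Your model would assign the unexplained ATP to maintenance, turning a shortcoming of the medium into a property of the organism.

Get suitable calibration data first.

1. Overlay fructose on the CO₂ rate. Sugar remaining throughout the flat section points to a limitation other than carbon, however well the replicates match.
2. From a single inoculum, grow cultures with and without 8 mg/L ammonium iron(II) sulfate hexahydrate, giving 20 µM iron. Supplementation should roughly halve the run and raise biomass by more than half. Those expectations come from few cultures, so rely on your own comparison.
3. Run a sugar-free control, without carryover, to reveal activity supported by yeast extract and tryptone.
4. Verify that the flat section vanishes. Turn to acid or product inhibition if nutrient additions fail.

Then fit the exponential, fructose-consuming phase of the supplemented cultures. Remeasure every flux, because iron also moves products from acetate towards ethanol.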